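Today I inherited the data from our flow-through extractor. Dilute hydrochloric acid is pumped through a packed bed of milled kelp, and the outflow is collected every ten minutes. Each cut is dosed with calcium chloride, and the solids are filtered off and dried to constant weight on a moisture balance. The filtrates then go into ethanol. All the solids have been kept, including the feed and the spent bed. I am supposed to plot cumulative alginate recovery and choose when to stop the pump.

These readings arise whenever anything comes down with calcium and survives drying, retained salt included. Weak acid washes out fucoidan while alginate mostly stays in the bed, so fucose may outweigh mannuronic acid on my filters. Summing the weights could exaggerate recovery severalfold, conceivably tenfold, and suggest the wrong stopping time. I have little evidence for the size of that error, and it could change between cuts.

I therefore need an assay for each cut. I will wash, dry and reweigh the solids, then hydrolyse samples in sulfuric acid, at 72% and 30 °C followed by 4% and 121 °C, for an hour each. Anion-exchange chromatography will give me mannuronic acid, guluronic acid, fucose and glucose. I also want ash values, and an alginate control to correct for hydrolysis losses.

Each cut contributes its dry mass × the sum of its two corrected uronic acid fractions × 0.907. I will plot the running total divided by dry feed mass.

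Alginate may pass into the filtrates, so the ethanol solids get their own curve. Finally, no sugar's collected mass should exceed what disappeared from the bed.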